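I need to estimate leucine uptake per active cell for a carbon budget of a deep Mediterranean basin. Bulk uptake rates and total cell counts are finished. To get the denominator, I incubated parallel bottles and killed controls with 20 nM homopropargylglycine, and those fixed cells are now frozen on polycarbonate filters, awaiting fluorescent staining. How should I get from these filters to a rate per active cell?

Most people would embed in agarose, click with standard azide and count on the membrane. That loses dim cells, and missing half doubles your rate per active cell. Embedding first roughly doubles background, while standard azide finds about half as many positives as picolyl azide.

Instead, click unembedded filters with 5–10 µM fluorescent picolyl azide, embedding only afterwards if needed. Transfer cells onto 3% gelatine-coated slides for roughly threefold lower background, and check recovery. Threshold against killed controls, then divide uptake by (total cells × positive fraction). Below 2000 m, some undercounting may remain, inflating that rate.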